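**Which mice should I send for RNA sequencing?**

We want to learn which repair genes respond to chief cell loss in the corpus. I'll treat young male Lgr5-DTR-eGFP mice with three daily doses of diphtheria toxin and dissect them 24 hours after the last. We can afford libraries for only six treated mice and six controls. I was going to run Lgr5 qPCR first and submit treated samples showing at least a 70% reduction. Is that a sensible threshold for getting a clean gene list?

Choose the mice by staining for gastric intrinsic factor (GIF), which marks chief cells. With your schedule, those cells can vanish while Lgr5 qPCR shows no reduction at all. Your threshold could reject every successfully ablated animal, or leave you with a gene list shaped by selection for low Lgr5. An in situ probe won't rescue the screen, because cells left in the gland and isthmus also carry the transcript.

The essential change is to save tissue for histology from every stomach before homogenizing anything.

1. Use intraperitoneal toxin at 50 µg/kg for the three daily injections, and inject the controls with PBS.
2. Keep your 24-hour dissection, as GIF is already starting to come back by the third day.
3. Freeze a piece of unfixed corpus for sequencing. Cut a longitudinal strip from the same part of each greater curvature, leave it overnight in 4% paraformaldehyde and process it into paraffin.
4. Following antigen retrieval, apply anti-GIF overnight. A 1:400 dilution is a starting point to tune for your antibody.
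5. Have a blinded scorer count stained cells in glands cut from top to base. A mouse's fractional loss is 1 − (its GIF+ cells per gland ÷ the control group's average).
6. Read an H&E section to make sure that lost staining means lost cells.

Don't substitute Ki67 or Rspo3 for this. Their increase points to injury without being specific to ablation.

Do still run your qPCR, because what Lgr5 does here differs between labs. Compare it with both stains in three or more mice from each group. If it drops with the chief cells, cite it as extra support, and if it stays flat while they disappear, leave it out of sample selection. Where chief cells persist, investigate the genotype, toxin preparation, dose and timing. Then make your six treated libraries from mice with histologically confirmed loss.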